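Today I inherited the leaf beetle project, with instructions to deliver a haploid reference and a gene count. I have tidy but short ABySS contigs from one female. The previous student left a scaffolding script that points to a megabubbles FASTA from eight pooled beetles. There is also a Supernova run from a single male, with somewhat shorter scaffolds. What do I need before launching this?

I need to change the guide. That FASTA contains alternative haplotypes, which scaffolding can turn into separate loci however tidy my contigs are. I would expect false duplication in many or most complete BUSCOs, and an inflated gene count.

I'll export the male's run as pseudohap2 and use just one output. It could still hold spare alleles, so I'll examine BUSCO duplication, look for half-depth sequence, and compare its length with his k-mer estimate. If those suggest redundancy, I'll apply Purge Haplotigs and recheck before launching.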